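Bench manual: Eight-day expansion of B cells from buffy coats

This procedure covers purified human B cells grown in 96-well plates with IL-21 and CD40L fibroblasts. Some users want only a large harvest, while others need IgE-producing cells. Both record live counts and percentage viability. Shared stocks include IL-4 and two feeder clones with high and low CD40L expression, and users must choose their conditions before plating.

In these cultures, IL-4 can depress viability and yield even at 1 ng/mL, and high CD40L magnifies the damage.

1. For numbers alone, give only IL-21 at 10 ng/mL, which avoids that loss.
2. For IgE, also add IL-4 once at plating, titrating from 0.1 ng/mL, because higher doses cost cells.
3. Whenever IL-4 is included, seed 1,000 B cells on about 4,000 low-expressing feeders. Lower expression favours first-week survival, while ample feeders sustain expansion.
4. Check both clones with and without IL-4, because this ranking may vary between feeder stocks.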